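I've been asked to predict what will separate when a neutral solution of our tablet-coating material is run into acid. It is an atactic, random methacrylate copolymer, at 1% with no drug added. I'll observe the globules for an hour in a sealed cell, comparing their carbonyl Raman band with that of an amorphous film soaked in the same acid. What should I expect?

Evaporation would be the obvious concern over an hour, but the cell is sealed. What makes me pause is assigning a physical form from one matching band. If two forms coincide there, I will see whichever I was expecting. Droplets of a small drug molecule can turn into an unreferenced polymorph while keeping both their roundness and the amorphous band position, and would need a separate test of order.

For that to fool me, though, there has to be a crystal available. These chains have irregular stereochemistry and a random order of units, so they lack the regular repeat that a lattice needs. Nor is there any drug to crystallize inside them.

I expect an amorphous, hydrated precipitate whose band agrees with the soaked film. I'll make the planned comparison and report it that way.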